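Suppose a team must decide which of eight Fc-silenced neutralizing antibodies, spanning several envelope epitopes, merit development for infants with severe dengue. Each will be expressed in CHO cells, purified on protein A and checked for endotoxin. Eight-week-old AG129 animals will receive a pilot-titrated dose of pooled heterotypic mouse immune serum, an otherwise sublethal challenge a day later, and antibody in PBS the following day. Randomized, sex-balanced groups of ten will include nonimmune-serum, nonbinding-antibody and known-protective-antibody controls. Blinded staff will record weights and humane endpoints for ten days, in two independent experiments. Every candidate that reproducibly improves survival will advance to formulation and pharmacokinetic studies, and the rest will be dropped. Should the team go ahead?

An infant at risk of severe dengue typically carries waning maternal IgG and has no dengue immune memory. Giving immune serum to a naive mouse captures that arrangement well. Adult AG129 mice lack interferon receptors and infant physiology, but they develop enhanced disease with vascular leakage, usually within our ten-day window, so we can accept them for screening. Endotoxin is checked, and the nonbinding antibody covers nonspecific effects of treatment.

Now let's follow a virion released on the day we treat. It enters blood that already contains enhancing antibodies and starts acquiring a coat of them. Our candidate cannot engage Fc receptors, so it should not enhance infection itself, but the serum antibodies can still carry that virion into a macrophage. To protect, the candidate must either neutralize despite the coat or compete enough of it away. Its success therefore depends partly on where the serum antibodies sit relative to its own epitope.

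In our experiment, that coat comes from mice. In an infant it comes from a human mother, and the repertoires differ. Both can be rich in fusion-loop antibodies, but human responses tend to include substantial anti-prM activity and less emphasis on domain III. A candidate could succeed by competing with the dominant mouse antibodies yet leave human enhancing antibodies in place. Another could be obstructed by mouse antibodies it would rarely meet in an infant. Because our eight span several epitopes, this could change which ones pass. Titrating the serum, including a protective control and repeating the experiment would not expose that bias.

We should go ahead with one change, using pooled human dengue-immune IgG, ideally from maternal or cord blood, in place of the mouse serum. We would titrate it to an enhancing dose in the same pilot, with nonimmune human IgG as its control. I am moderately confident that mouse serum risks dropping useful candidates, although very potent neutralizers may pass either way.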